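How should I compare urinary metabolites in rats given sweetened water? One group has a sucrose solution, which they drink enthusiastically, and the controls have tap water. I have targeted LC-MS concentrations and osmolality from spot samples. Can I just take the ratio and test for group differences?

**Best answer:** Check each compound first. Your sucrose rats probably make much weaker urine. At one third the osmolality, a fixed background or filled-in nondetect looks like a threefold treatment effect.

Confirm that peaks are still quantifiable in the most watery samples, counting failures per group. Next, plot undivided concentrations against osmolality on log-log axes, both together and by group. Take ratios for well-measured compounds whose slope is roughly one, and analyze flat ones without dividing. The boundary is a judgment call, so check how uncertain each slope is.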